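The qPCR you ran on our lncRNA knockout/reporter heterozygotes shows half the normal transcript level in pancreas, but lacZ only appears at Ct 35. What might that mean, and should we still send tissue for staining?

Yes, send a small pilot, but expect weak or absent staining. Half the normal transcript fits a working knockout but doesn't validate the reporter, and Ct 35 is near the detection limit. Likely explanations, in order, are:

1. The reporter RNA is scarce or unstable. If the lncRNA itself comes up above Ct 30, low promoter activity may explain it.
2. The allele is silenced by a retained selection cassette, which can be excised, or may have lost a regulatory or splicing element. Check the breakpoints, since replacements starting in exon 1 can fail to report despite an intact promoter.
3. The lacZ assay is inefficient, which a dilution series of carrier genomic DNA would reveal.

We should also check RNA integrity and no-RT controls, since trace DNA can give Ct 35. Send lightly fixed, frozen pancreas from two heterozygotes and a wild-type littermate. If that is blank while a known lacZ positive stains, keep the line for phenotyping and map expression by RNAscope on wild-type tissue or with a reporter starting in exon 2.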